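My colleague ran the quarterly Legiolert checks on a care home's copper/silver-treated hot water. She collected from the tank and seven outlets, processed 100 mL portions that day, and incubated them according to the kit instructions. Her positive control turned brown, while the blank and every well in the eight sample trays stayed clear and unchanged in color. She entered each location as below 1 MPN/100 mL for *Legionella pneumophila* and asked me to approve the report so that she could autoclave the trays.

The report can go out as written. The question I ask of any such survey is whether a most probable number (MPN) rests on wells whose contents nobody has identified. Other bacteria can cause browning or turbidity, and if they settle in one outlet, its trays can saturate on visit after visit while the tank gives true positives. Whenever sample wells turn positive, a random selection from every affected tray should therefore go to species-specific PCR before disposal, reporting, or any verdict on the treatment.

Here, no sample well was brown or turbid. There is no signal that could have been credited to the wrong organism, and so there is nothing to confirm. The positive control shows that the reagent and incubation supported growth, and the reporting limit matches the volume she tested.

Her entries correctly describe nondetection at those eight locations on that day. I have approved them, and she can autoclave the trays and continue with the normal sampling schedule.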